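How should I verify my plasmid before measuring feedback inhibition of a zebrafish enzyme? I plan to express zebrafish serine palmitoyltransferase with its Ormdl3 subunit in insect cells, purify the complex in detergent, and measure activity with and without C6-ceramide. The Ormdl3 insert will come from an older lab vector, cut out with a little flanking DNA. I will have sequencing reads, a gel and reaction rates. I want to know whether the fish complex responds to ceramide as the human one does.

The usual approach is to confirm the coding sequence and check that the subunits co-purify, but a construct can pass both tests and still make the wrong protein. With human ORMDL3 expressed from pCAG in HEK293F cells, one 14-nucleotide cloning remnant before the start codon yields mostly a faster-running protein, apparently shortened at the N-terminus. It assembles normally, yet the purified complex ignores ceramide. Whether this happens with a fish protein in insect cells isn't established, but it could pass for a species difference, and the precaution is cheap.

1. Read the sequence just upstream of the start codon, and mark any bases inherited from earlier cloning.
2. Clone through a restriction site that leaves all of them out. This is the step that matters most. In the human case it restores full-length protein and inhibition, whether the shortening comes from an internal translation start, as seems likely, or from proteolysis.
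3. Keep the native second residue. Changing asparagine 2 to alanine nearly abolishes inhibition by human ORMDL3.
4. If you want to use a version that carries the extra bases, prepare it alongside the clean version and a deliberate truncation. Model the truncation on the 16-residue deletion used for the human protein, and choose a gel that separates the two controls.
5. Assay the preparations with and without ceramide, since gels can miss single-residue changes. Saturating C6-ceramide inhibits the human complex by a little over half, but the fish value may differ.

If the old and clean versions give one full-length band and the same regulation, the extra bases aren't a problem. If recloning removes a lower band or restores inhibition, switch, although that result won't tell you why it helped. If a lower band persists, identify its N-terminus by mass spectrometry.

Since you are moving the insert anyway, leave the upstream flanking DNA behind and make your species comparison with the clean construct.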